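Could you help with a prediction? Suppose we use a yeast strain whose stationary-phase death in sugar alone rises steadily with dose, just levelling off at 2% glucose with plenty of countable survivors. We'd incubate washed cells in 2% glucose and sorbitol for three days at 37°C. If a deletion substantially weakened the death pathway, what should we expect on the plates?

With any single strong challenge, I ask whether it could produce the whole response through a weakened system. T cells given abundant antigen fragments can respond normally despite reduced antigen display, probably because they are saturated. And in yeast whose killing plateaus near 10 mM, 2% glucose is an elevenfold surplus that can obscure a thousandfold rescue.

That problem probably comes from dosing well beyond the start of the plateau, though this is unproven. Your strain only just gets there at 2%, so there is no surplus, and the conventional dose is already the lowest that kills fully.

Expect more colonies from the deletion, though I can't predict how many. Run it at 2% as planned, comparing surviving fractions with the parent's.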